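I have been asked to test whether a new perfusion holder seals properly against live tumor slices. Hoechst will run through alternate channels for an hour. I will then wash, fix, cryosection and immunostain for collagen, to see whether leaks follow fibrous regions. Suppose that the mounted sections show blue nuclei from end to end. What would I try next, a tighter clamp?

I would be judging an earlier event by where a durable signal turns up later. Signals that travel and persist make their source seem more widespread than it is. Citrus shoots grafted on infected roots can have PCR-positive stems yet transmit no infection, probably because bacteria keep arriving from below and dead ones still count.

My blue nuclei between channels might likewise hold imported signal, acquired in this case on the slide. I could condemn a sound seal and crush the next slice for nothing.

Hoechst patterns can survive fixation and sectioning, then spread to all nuclei once wet. The likely explanation is leftover dye reaching permeable cells. Before touching the clamp, I'll take an adjacent, unwetted slide, warm it in a closed container with desiccant and air-dry it in the dark. I'll image it bare, looking for bands at the spacing of the dye channels. Only then will I stain for collagen, aligning by the tissue outline and judging leaks from the dry image.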